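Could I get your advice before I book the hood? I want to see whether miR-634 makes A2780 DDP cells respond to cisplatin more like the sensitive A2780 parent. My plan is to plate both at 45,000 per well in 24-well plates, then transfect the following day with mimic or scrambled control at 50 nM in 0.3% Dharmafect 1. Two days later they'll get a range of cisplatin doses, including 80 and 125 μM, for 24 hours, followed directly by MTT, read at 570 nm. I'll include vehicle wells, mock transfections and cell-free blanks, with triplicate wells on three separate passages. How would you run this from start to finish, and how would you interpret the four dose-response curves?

My first thought is how full the wells will get. With roughly daily doubling and some lag, 45,000 cells become 250,000–400,000 at dosing and perhaps 500,000–800,000 at reading. A2780 cells are small, so on 1.9 cm² I'd expect confluence mainly towards the end. The tighter limit may be MTT: 0.5 ml at 0.5 mg/ml supplies 0.6 μmol, and converting roughly 40% gives an absorbance near 2 in the same volume. Saturated vehicle wells would hide early killing, but a short incubation should prevent that.

Is 24 hours enough for cisplatin? At a few micromolar, much of the death would come later. At 80–125 μM, I'd expect substantial killing within a day, even in resistant cells. The parent may bottom out, so it needs the lower doses.

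I'd go ahead, first checking MTT linearity with a cell dilution series and seeding fewer only if untreated wells fill before dosing. Plate on day 0, transfect on day 1, and on day 3 add fresh medium containing 0, 5, 10, 20, 40, 80, 125 or 250 μM cisplatin from a saline stock, since DMSO inactivates it. On day 4, give MTT for about an hour, dissolve the formazan and read. I'd subtract blanks, normalise each curve to its own vehicle wells and fit IC50s per passage. Scrambled DDP should lie to the right of scrambled parent, with mocks resembling scrambled. If the mimic moves DDP leftwards and shrinks the DDP-to-parent IC50 ratio, I'd read that as a more parent-like acute response. Equal fold shifts mean general sensitisation, while lower vehicle signal without a shift means an effect on growth or viability alone.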